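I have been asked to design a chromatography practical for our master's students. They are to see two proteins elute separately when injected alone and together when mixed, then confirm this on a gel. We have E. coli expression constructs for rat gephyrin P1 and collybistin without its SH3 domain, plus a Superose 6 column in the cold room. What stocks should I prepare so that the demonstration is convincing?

My instinct is to hand out the prettiest gephyrin, the trimer peak at about 315 kDa. That would spoil the afternoon, because in plain buffer those trimers form no complex with this collybistin that the column can show. The material I need elutes earlier, at an apparent 1.2 MDa. It looks like aggregate, but these higher oligomers are enzymatically active and do assemble. I will bottle the two pools separately.

Each group can mix 1.5 nmol of each protein in 90 µL and leave it on ice for 30 minutes before injecting. For a stronger peak, I will supply 1.5 nmol of Folch fraction I lipids in dodecyl maltoside (DDM) and running buffer containing 0.01% DDM. If oligomers run short, trimers with Folch give roughly what oligomers give without it. Detergent alone will not help.

The complex comes out in the void, so students need single-protein runs to exclude aggregation. Those must contain Folch too, since it shifts collybistin's elution. I will build the practical around higher oligomers plus lipid, which yields the most.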